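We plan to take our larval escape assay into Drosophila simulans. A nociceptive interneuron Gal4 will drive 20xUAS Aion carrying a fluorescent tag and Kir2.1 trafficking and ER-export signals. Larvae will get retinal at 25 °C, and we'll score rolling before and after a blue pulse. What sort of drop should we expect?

Your "before" score comes from cells told both to make plenty of channel and to send it efficiently to their surface. Such abundance can compromise a neuron without any activation, possibly through leak or protein burden.

In melanogaster nociceptive interneurons, this Aion design impairs behavior ahead of silencing. For simulans that is only a suspicion, but you could see a significant drop from an already depressed start, and credit the neurons with too little.

I would build Aion at 5xUAS, which suffices in melanogaster. The choice depends on the protein, since KCR1 with the same signals is best started in its validated 20xUAS lines. Before measuring any drop, check that retinal-fed, unlit experimental larvae roll like driver-only and effector-only larvae. If they don't, eliminate stray light, give 595 nm closing light and test again. If they still fall short, reduce expression.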